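When you sort live npc1 mutant zebrafish with LysoTracker Red at 3 days post-fertilization (dpf), scoring straight after staining works poorly. Freshly stained mutants are only slightly brighter than their siblings, but concluding that the dye cannot separate them at this age is a mistake. After a 2-hour washout, the olfactory placodes remain strongly stained in mutants and not in siblings. Selecting on that signal yields nearly all mutants, compared with about a quarter in an unsorted heterozygote intercross.

Sort the larvae as follows:

1. Raise larvae from an npc1 heterozygote intercross at 28.5°C. At 3 dpf, rinse them twice in fresh egg water.
2. Stain for 1 hour in the dark with LysoTracker Red diluted 1:1000 in egg water.
3. Rinse three times in fresh egg water, then leave the larvae in dye-free egg water for 2 hours.
4. For imaging, anesthetize in 0.16 mg/ml tricaine and mount in 3% methylcellulose.
5. Under a fluorescence stereomicroscope, keep the larvae whose olfactory placodes are still strongly red.

LysoTracker accumulates in acidic organelles, and loss of NPC1 traps cholesterol in late endosomes and lysosomes. Why mutant placodes stay bright has not been established. An enlarged lysosomal compartment may hold the dye longer. Alternatively, mutants may load more dye and lose it at the same rate, in which case the best waiting time would depend on dye dose and microscope settings. The sort works under either explanation.

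If your system differs or the sort fails, score individual larvae from one clutch immediately and after 2 hours, then genotype both bright and dim larvae. Use whichever time point separates the genotypes better, or, if neither works, try other intervals and rely on genotyping meanwhile.

The method is established for 3 dpf hg37 homozygotes stained with LysoTracker Red DND-99. The fraction of mutants it misses is unknown, so do not treat dim larvae as confirmed non-mutants. For other ages, alleles, dyes or lysosomal mutants, treat the 2-hour washout as an untested starting point. The difficulty with fresh staining does not extend to every tissue and age: at 5–6 dpf, ordinary staining makes lateral line neuromasts brighter in mutants than in wild types.

At 3 dpf, make the 2-hour washout your default and pick the larvae whose olfactory placodes stay bright.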